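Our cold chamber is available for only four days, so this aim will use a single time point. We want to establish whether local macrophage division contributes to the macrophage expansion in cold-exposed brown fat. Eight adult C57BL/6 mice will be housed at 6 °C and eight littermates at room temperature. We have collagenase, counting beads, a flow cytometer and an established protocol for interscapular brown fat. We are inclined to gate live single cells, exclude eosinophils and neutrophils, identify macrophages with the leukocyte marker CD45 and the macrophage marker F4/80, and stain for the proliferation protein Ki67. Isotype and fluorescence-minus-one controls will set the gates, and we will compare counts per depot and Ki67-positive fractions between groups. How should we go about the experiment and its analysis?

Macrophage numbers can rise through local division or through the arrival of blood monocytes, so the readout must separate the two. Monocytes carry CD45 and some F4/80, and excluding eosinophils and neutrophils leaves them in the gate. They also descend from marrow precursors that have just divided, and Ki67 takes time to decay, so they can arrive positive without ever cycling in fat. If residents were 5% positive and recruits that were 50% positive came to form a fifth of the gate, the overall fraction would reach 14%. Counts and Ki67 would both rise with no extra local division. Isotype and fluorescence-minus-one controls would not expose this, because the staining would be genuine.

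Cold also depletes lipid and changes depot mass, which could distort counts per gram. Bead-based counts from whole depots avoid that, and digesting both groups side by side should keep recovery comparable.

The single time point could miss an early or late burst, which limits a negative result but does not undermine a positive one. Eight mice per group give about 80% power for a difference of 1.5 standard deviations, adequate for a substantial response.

The same arithmetic applies to any cycling minority, so is everything else in this gate a macrophage? Monocytes also produce dendritic cells, which can carry F4/80. If those divide within the depot, even a label for local DNA synthesis would credit the wrong cell type.

Their importance here is something only an experiment could have revealed. Cold tends to expand F4/80-positive dendritic cells in brown fat, and proliferation appears concentrated in dendritic cells, with little among the accumulating macrophages. That attribution is thin, resting on transcripts, so it needs testing directly.

Run the four-day comparison with a wider panel. Exclude Ly6C-high monocytes, define macrophages by CD64 and MerTK together, and identify dendritic cells among the remainder by CD11c and MHCII. Give a two-hour EdU pulse before collection to avoid inherited Ki67, and back-gate labelled cells onto these markers. Compare each subset's count per depot and labelled fraction across mice. Increased labelling with dendritic cells excluded would be good evidence for macrophage division, whereas the pooled gate would probably overstate it.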